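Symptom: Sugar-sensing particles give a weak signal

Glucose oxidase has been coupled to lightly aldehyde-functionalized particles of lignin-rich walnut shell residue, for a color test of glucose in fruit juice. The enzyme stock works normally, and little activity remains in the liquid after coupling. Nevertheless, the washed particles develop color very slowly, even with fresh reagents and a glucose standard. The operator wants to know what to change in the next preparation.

The usual response is to cut the aldehyde content further, on the theory that too many bonds are straining the enzyme. This assumes an inert support. A lignin-rich surface is hydrophobic and holds protein by itself, so removing reactive groups probably exposes more of the surface that inactivates it. Activity can fall manyfold while binding still looks perfect.

1. Test for background adsorption. Reduce some particles with sodium borohydride, wash them, and add enzyme. Substantial binding without aldehydes is noncovalent.

2. Increase the functionalization, which is the change most likely to matter. Start around 1.5 mmol/g aldehyde, and run the original particles alongside at 5 mg protein per gram for the same time.

3. Judge by activity per gram of washed particles. Also calculate yield, (offered activity − supernatant activity) / offered activity, and recovery, bound specific activity / free specific activity. High yield, low recovery and a strongly binding control suggest that the backbone needs covering.

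4. To cover it, incubate the particles overnight in 10 mg/mL polyethyleneimine at pH 10, reduce with borohydride and wash. Bind enzyme for one hour in 10 mM phosphate at pH 8. Attachment is now ionic. For covalent attachment, graft glucosamine and oxidize it with periodate instead. Ethanol, glycerol or detergent in the binding mixture is unlikely to help.

5. Wash a sample of ionically loaded particles with 3 M sodium chloride and then ethanol, and follow the protein on a gel. Anything released only by ethanol indicates remaining hydrophobic contacts.

6. Check that the signal survives repeated tests in juice.

Expect to recover less than a fifth of the activity, and change carriers if coating leaves almost none. The hydrophobic explanation is an inference, and coatings can also alter diffusion. The density trend is not established for this enzyme or material, so let your side-by-side assay decide.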